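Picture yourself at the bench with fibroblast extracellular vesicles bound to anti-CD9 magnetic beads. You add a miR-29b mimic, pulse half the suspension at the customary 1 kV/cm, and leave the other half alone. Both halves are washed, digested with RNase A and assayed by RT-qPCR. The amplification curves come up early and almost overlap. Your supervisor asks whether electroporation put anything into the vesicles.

You are tempted to say no, but you cannot tell yet. The beads in both tubes hold mimic, and some of it withstands RNase. A large shared background makes even real loading look like no change. More enzyme barely helps, and repeated washing throws vesicles away.

So occupy the surface first. Suspend your washed vesicle-beads in half the electroporation buffer and give them 5 minutes at room temperature with 25 µg/mL poly(A) RNA. Only then add the remaining buffer and your mimic, at 10 ng/µL. The carrier can stay for stem-loop TaqMan, but check any assay that uses poly(A) tailing.

Now revisit the field. Try 0, 1 and 3 kV/cm, expecting most from the highest, which takes 600 V in a 0.2 cm cuvette. Use short pulses and rule out arcing with buffer alone.

The evidence is narrow, so verify that blocking lowers your unpulsed signal and that the pulsed gain disappears with detergent plus nuclease. Remember that the carrier reveals loading without increasing it.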